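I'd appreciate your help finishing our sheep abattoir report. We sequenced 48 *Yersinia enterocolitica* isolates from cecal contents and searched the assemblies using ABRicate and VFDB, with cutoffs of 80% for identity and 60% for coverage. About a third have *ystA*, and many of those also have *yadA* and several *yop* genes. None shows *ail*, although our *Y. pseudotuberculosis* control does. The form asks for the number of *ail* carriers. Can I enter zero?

The combination of *ystA* and virulence plasmid genes without *ail* stands out. Those markers are typical of biotypes 2–5, which normally carry *ail* too, so I suspect missed calls. Your screen can miss the gene in every *Y. enterocolitica* carrier while detecting other virulence genes and *Y. pseudotuberculosis ail*. Your control can thus pass even when the search fails for all your samples.

Please hold off on entering zero and follow this plan.

1. Find the *ail* record in your installed VFDB and note its source species. A reference too divergent to pass the cutoff is the probable cause. That has not been tested directly, and the failure is documented for only one database version at these thresholds.
2. Screen a *Y. enterocolitica* genome known to contain *ail*, such as a biotype 4 carrier, exactly as you screened the sheep isolates. This matters most. If the gene is not reported, your 48 negatives carry no information about it.
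3. Annotate all 48 assemblies and that control with Bakta, and extract the candidate genes. Annotation can recover copies that this screen misses.
4. Align each candidate to *ail* from *Y. enterocolitica*, because related proteins such as OmpX may get similar labels. Choose identity and coverage limits that accept known carriers and reject known non-carriers. Simply loosening them risks counting the wrong gene.
5. Compare the calls with sequence types and other markers. Expect *ail* alongside *ystA*, even where the plasmid has been lost in culture. Biotype 1A isolates usually have *ystB* and lack *ail*, though some carry it.
6. Enter the confirmed number, and attach the methods, database version, thresholds and control results. Do not describe the negatives as harmless on this basis.

If the form is due first, write: "Carriage is undetermined because our screen, which gave no *ail* hits, can overlook the gene in this species."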